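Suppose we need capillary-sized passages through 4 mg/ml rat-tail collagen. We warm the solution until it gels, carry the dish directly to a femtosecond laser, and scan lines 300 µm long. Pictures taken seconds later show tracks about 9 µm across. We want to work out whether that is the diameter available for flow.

The telling detail is that writing directly followed gelation. Cavitation pushes collagen aside with a bubble, so the early width describes gas. The usable diameter equals that width minus however much the walls close afterwards. In fresh gel, expect complete closure, probably because the network is still weak, although that mechanism is unproven. It follows that the gel must be able to hold its shape before the bubble forms. Age it, hydrated, for about 24 hours, then write. Measure once the bubbles have vanished, allowing up to two hours, and confirm flow with beads.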